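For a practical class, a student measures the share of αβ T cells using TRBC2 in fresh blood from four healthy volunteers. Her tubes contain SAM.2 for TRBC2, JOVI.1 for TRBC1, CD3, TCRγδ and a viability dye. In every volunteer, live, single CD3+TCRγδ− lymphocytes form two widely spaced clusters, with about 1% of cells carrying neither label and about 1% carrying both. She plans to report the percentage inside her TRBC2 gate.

**1. When would that gate undercount?**

It undercounts when weak staining leaves TRBC2+ cells among the negatives, as can happen with SAM.2. Performance varies between laboratories, so check your own co-stain for excess double negatives.

**2. Is that happening here?**

No. Missed cells would carry neither label, and only about 1% do, which is normal. Her clusters also separate clearly in every volunteer.

**3. What should she report?**

She should go ahead with 100 × TRBC2+ αβ T cells / all αβ T cells. She needs no correction or replacement antibody.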